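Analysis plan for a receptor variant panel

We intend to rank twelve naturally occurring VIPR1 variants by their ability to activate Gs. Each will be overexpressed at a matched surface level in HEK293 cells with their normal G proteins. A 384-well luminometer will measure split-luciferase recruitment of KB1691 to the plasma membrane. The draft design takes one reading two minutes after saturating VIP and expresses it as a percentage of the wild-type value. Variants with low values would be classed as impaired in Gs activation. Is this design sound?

Assessment. The draft needs revision. VIPR1 also couples to Gq/11, and in this system plasma membrane KB1691 recruitment includes a Gq/11-dependent signal. A variant that has lost only Gq/11 coupling could therefore be misclassified as impaired in Gs activation. One early reading is especially vulnerable, since the extra signal can be early and brief.

Treatment arms. Every variant and the wild type will be tested with 1 µM YM-254890, to inhibit Gq/11, and with 0.1% DMSO. Both treatments will start 30 minutes before recording, at 37 °C, and remain throughout. Each arm will have VIP and vehicle wells. A correction measured on the wild type will not be applied to the variants, because their coupling may differ.

Inhibitor check. Each run will include a known Gq/11 response. Runs in which the inhibitor fails to block it will be repeated.

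Acquisition. Wells will be read every 30 seconds over a 5-minute baseline and for 30 minutes after addition. Plates will be run in sections if necessary to maintain that interval.

Calculation. Each well will be normalised to its baseline, and the vehicle trace for the same variant and arm will be subtracted. The Gs score will be 100 times the variant's area under the curve with inhibitor, divided by the wild-type area with inhibitor. This score excludes any real influence of Gq/11 on Gs.

Secondary analysis. Complete DMSO and inhibitor curves will be compared. Their difference will serve only as an approximate Gq/11 component, since additivity has not been established. Any conclusion resting on that difference will be tested in Gαs/olf knockout cells, where persistence would show independence from Gs and disappearance would suggest crosstalk.

Decision. We will report both arms and classify variants by the scores obtained with YM-254890.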